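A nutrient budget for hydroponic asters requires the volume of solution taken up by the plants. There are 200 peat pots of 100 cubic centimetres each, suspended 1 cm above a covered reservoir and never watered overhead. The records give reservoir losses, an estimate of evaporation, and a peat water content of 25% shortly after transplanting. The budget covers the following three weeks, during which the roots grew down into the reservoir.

Subtracting only evaporation from reservoir losses would credit the plants with water now stored in peat. Conservation of water requires:

Uptake = reservoir loss − evaporation − increase in peat storage.

Storage can increase because surface tension draws wet roots together, forming capillary channels. These lift water about h = 15/r, in millimetres, so a radius of 0.5 mm gives 30 mm, comfortably spanning the gap. Connected peat approaches only 0.1 kPa of suction per centimetre of height. Three bundled roots can therefore be enough to maintain over 70% water. A rise from 25% to 70% would store 45 mL per pot.

Because bundling varies between plants, storage must be summed by class. Inspect roots undisturbed, and count pots with no roots in solution, separate roots, or continuous wet bundles. Oven dry peat from each class:

Water percentage = 100 × grams lost / pot volume in cubic centimetres.

For these pots, each class adds its count × (water percentage − 25) millilitres. Use measured percentages, since the 70% figure is thinly supported and asters may differ.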